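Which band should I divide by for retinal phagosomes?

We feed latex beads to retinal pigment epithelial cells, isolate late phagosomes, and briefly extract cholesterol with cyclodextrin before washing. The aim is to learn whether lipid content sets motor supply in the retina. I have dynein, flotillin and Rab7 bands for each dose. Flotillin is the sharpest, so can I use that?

Each band reflects organelles loaded multiplied by protein remaining per organelle, and extraction can change the latter. Macrophage phagosomes shed around half their flotillin and Rab7, whereas dynein merely becomes less clustered. Either denominator then falsely doubles dynein, even as transport falters with no motor lost.

Divide by beads instead. Read optical density at 600 nm, convert it with a bead standard curve, and load equal numbers. Plot all three proteins individually against dose, within the linear range. Findings elsewhere are mixed, so accept a reference only if it stays flat in your retinal preparation.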